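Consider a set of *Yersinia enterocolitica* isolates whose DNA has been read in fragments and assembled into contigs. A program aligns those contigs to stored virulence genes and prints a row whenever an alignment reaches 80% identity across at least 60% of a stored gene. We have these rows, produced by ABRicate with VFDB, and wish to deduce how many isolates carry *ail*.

Ordinarily one counts rows as carriers, but a row requires resemblance to the reference as well as presence. Ignoring false positives, expected hits equal carriers multiplied by sensitivity. Carriers share similar alleles, so a distant reference, the probable fault here, can fail them all together. Sensitivity is then zero, and zero hits fits any prevalence. Sensitivity is also specific to gene and species, so detecting other genes or *Y. pseudotuberculosis ail* cannot establish it. Hence, before reporting absence, test a known *Y. enterocolitica* carrier identically, then confirm by annotation and same-species alignment.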